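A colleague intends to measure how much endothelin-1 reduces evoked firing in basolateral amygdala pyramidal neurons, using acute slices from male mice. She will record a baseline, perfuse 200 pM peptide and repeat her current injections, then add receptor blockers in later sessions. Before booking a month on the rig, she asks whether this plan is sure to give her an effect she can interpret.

She has good grounds to expect one. In exactly this preparation, 200 pM lowers firing frequency and increases the current needed to reach threshold, and the cells go on spiking. At 1 nM, evoked spikes disappear altogether, leaving no graded response to measure.

Recording quality is somewhat less assured. Recordings appear to last beyond half an hour at 200 pM or below, whereas nanomolar exposure seems to bring constriction of large vessels and instability. That doesn't guarantee that her dose leaves vessels alone, or make it the best possible dose.

She should run the work in this order:

1. At baseline, deliver 500 ms pulses from 0 to 500 pA, spaced by 100 pA. Note spike counts, threshold current, resting potential, input resistance and series resistance.
2. Repeat these measurements in 200 pM peptide, with vehicle recordings on the same schedule.
3. Test receptor dependence with the ETB blocker BQ-788, including a group that receives the blocker alone. At 2 nM it increases firing by itself, which could otherwise pass for a rescue. The ETA blocker BQ-123 has no detectable effect at 1 nM.
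4. Keep the conclusion at the level of the receptor. The partial suppression requires ETB, but which cell type carries the relevant receptors remains unsettled.

If she later wants higher doses, she should first take a few fresh slices through 200 pM and then 1 nM, adding the diameter of a neighboring vessel to her measurements. Calling the silence inhibition requires motionless tissue, a healthy cell, and spikes that come back with more current or washout. The peptide binds tightly, so a failed washout alone would not demonstrate damage.

She should book the rig and proceed at 200 pM, with the blocker-only group added.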